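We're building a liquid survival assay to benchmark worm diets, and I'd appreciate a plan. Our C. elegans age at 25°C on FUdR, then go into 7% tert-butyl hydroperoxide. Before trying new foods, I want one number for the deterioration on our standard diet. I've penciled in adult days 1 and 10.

Using day 1 as full strength is customary, but it assumes resistance only falls. In severe peroxide, resistance can build until about day 10, so your "old" worms might be your toughest. That rise persists with impaired feeding, which suggests real defenses. Test days 1, 3, 5, 8, 10 and 12, extending later until survival drops, and express deterioration relative to the best age. Add a second stressor, expecting its own timing: at 42°C, gains can last until around day 6. Not every laboratory sees such rises, so confirm yours before comparing diets.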